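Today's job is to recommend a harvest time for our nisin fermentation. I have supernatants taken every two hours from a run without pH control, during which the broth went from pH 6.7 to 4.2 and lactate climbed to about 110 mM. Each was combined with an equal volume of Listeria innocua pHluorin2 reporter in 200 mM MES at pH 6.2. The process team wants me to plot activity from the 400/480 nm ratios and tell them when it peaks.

These numbers come from a fluorescent protein whose two excitation peaks shift in relative height when a leaky cell acidifies. That only works while the peaks exist. My late samples carry enough acid and lactate that they could dim the reporter and wipe out both peaks, MES notwithstanding. Since acidity builds with time, an apparent rise, plateau or decline in activity could be an artifact, and I could recommend the wrong hour.

Two wavelengths cannot settle this, so I will go back to the saved aliquots and set them all to pH 6.2, using NaOH for the acidic ones. After a 30-minute exposure, I will excite at 400, 440 and 480 nm and detect at 520 nm. Every time point, however normal its ratio looks, must give a positive value of F400 − 2×F440 + F480. Otherwise the trough is missing, and I will recheck the pH and repeat it.

Then I can scale the valid ratios between medium and 10 µg/mL nisin controls, dilute any samples that saturate the response, and pick the harvest time.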